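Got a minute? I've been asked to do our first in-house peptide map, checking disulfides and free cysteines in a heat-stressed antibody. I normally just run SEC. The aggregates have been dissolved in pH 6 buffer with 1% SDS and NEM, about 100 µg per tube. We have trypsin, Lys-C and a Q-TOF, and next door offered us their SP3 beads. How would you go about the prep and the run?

I'd run a non-reduced map with a reduced aliquot for comparison, and accept the beads, because SDS spoils both digestion and electrospray. Prepare unstressed antibody identically alongside, and practise on that first. Your main risk is scrambling disulfides during the prep, so keep the pH below 7 and leave out the reduction step in next door's protocol.

Bind straight from your pH 6 SDS/NEM buffer even if their protocol calls for a higher pH, since ethanol should still aggregate the antibody onto the beads. Confirm this by running your practice binding supernatant on a gel.

For 100 µg, add 1 mg of beads and ethanol to 50 to 60%, then mix for ten minutes. Separate on the magnet until clear and wash three times with 80% ethanol, without drying the beads hard. Resuspend in 100 µL of 50 mM phosphate, pH 6.8, with 0.5 mM fresh NEM. Digest at 37 °C with Lys-C at 1:50 for three hours, then trypsin at 1:20 overnight, as both are slower at this pH. Split the supernatant, reduce half with 10 mM TCEP for 30 minutes at 37 °C, and acidify both to 1% formic acid. Spin out stray beads before injecting.

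Load 5 to 10 µg onto a 2.1 × 150 mm C18 column at 60 °C and 0.2 mL/min, running 2 to 40% acetonitrile with 0.1% formic acid over an hour. Use positive-mode, data-dependent MS/MS across roughly m/z 250 to 2,000, allowing high charge states for linked peptides.

Search against your antibody sequence with disulfide-aware software, including NEM (+125.048 Da), hydrolysed NEM (+143.058 Da), oxidation, deamidation and Fc glycans. Genuine disulfide peaks disappear on reduction as their component peptides appear, while NEM marks cysteines that were free. Compare normalised peak areas with the control, treating percentages as estimates because the forms ionise differently.

If digestion is poor, do the Lys-C step in a small volume of 6 M urea, diluting below 1.5 M for trypsin. Save some starting material for reducing and non-reducing gels too, since the map usually can't tell whether a disulfide lies within one antibody or joins two.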